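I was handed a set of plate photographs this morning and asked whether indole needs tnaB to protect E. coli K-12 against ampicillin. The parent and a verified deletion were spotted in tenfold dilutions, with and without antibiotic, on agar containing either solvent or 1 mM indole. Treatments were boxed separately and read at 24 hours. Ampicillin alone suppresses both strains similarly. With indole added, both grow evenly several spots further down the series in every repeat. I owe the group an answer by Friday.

Do I need more plates? I would if the deletion had appeared unprotected. A mutation can move the effective indole concentration up or down, so failure at the parent's dose may just mean that the dose is wrong for that strain. I would then have to match antibiotic inhibition and run an indole series on each strain before calling the gene required.

But this deletion grows better on ampicillin at 1 mM indole, the dose already tested. I have no missing protection to explain, and nothing at another concentration could make the gene indispensable here. The ordinary comparison will do.

I will convert the countable spots to viable counts and divide each ampicillin count by its matching antibiotic-free count. Then I will subtract log10 of the surviving fraction without indole from log10 of the fraction with indole, keeping repeats separate. The even, repeatable growth gives me no reason to blame stray resistant colonies.

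My answer will be that tnaB is not required for protection under these conditions. I will leave open whether it affects the best dose, since nobody asked that.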